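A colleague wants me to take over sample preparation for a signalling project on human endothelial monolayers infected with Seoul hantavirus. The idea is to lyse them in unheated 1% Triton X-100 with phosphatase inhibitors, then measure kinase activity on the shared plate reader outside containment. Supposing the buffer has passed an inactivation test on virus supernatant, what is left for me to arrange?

The main gap is a test on infected cells. In Vero E6 monolayers, hantavirus can survive 1% Triton, or even unheated 1% SDS, despite a pass on free virus. I don't know that Seoul virus in endothelial cells does this, but the risk is close enough that I'll treat my lysates as infectious.

My first candidate is 0.5% NP-40 substitute, which leaves no detectable Tula, Andes or Hantaan virus in Vero E6 cells. That means medium off, then 100 µl per 240,000 or so cells for 30 minutes at room temperature. I need to check that the kinase tolerates it.

Then I'll test the finished buffer, inhibitors and all, on triplicates of our heaviest infection. After filtering out the detergent, I'll culture the retained material for 7–9 days, assay by immuno-plaque and passage whatever is negative. I need growth from PBS-treated infected cells and from lightly spiked, processed uninfected lysate, or the negatives mean nothing. Any virus from a treated replicate rules the protocol out.

I'll tell my colleague to allow over two weeks. The shared reader waits for validation and biosafety sign-off.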